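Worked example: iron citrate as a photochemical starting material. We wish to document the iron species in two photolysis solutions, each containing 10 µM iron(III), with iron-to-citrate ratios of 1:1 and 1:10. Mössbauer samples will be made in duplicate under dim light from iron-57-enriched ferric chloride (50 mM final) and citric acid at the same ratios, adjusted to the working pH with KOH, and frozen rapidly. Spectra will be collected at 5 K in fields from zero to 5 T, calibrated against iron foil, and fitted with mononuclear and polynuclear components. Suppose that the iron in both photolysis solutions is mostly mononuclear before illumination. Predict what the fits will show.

Matching the iron-to-citrate ratio and pH does not ensure matching speciation, because nuclearity also depends on absolute concentration. The Mössbauer samples contain 5,000 times more iron than the photolysis solutions. With other conditions fixed, the dimer-to-monomer ratio scales with monomer concentration, and the trimer-to-monomer ratio with its square. Even a small tendency to associate at 10 µM can therefore dominate at 50 mM.

Citrate concentration rises too, and its ability to compensate differs between samples. At 1:1, there is too little ligand to convert most of the iron into mononuclear dicitrate, so bridged complexes are strongly favoured. At 1:10, roughly 0.4 M spare citrate competes against bridging and can preserve a substantial mononuclear population, with the amount depending on pH.

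Photoreduction and rearrangement during freezing are smaller concerns. Dim light limits iron(II) formation, and rapid freezing limits redistribution, but even perfect trapping would preserve only the concentrated solution's composition.

The 1:1 fit should therefore be predominantly polynuclear, despite the mostly mononuclear photolysis solution. The likely zero-field signature is a high-spin ferric doublet with an isomer shift of roughly 0.5 mm/s, with an applied-field response characteristic of antiferromagnetically coupled iron. The 1:10 fit should show considerably more of the magnetically split, slowly relaxing mononuclear component, possibly a majority, alongside any remaining clusters. Its exact proportions cannot be predicted without the pH. Neither fit should be reported as the composition at 10 µM. That requires equilibrium calculations at the actual concentration and pH, supported by long-path UV-visible spectra or quantitative EPR along a dilution series.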